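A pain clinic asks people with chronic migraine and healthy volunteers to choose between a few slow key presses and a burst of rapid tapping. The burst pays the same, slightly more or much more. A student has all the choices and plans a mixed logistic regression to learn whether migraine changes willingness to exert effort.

**What should she count first?** She should count, by group, those who always choose the burst. Always-hard responders can be about three times as common in psychiatric patients, but findings are mixed, so migraine needs its own check.

**Why might her model mislead?** Normal random effects may not absorb this subgroup, which can inflate patients' low-reward effort and hide the others' high-reward deficit.

**What should she report?** She should give the counts, Fisher's exact test, and the same model with and without them, noting that exclusion itself lowers a group's mean.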